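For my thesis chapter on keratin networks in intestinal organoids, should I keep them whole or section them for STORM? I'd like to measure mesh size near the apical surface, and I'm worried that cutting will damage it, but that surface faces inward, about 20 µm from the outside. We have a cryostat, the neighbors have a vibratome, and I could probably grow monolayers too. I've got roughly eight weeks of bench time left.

I'd cryosection them, since background and aberrations at 20 µm can distort mesh measurements. Fix in 4% formaldehyde for 30 minutes (check your antibody tolerates it), equilibrate in 30% sucrose, embed in OCT and collect 10 µm sections on coated #1.5H coverslips.

Costain with phalloidin to find apical surfaces lying face-on, and measure 1 to 3 µm inside the section to avoid cutting damage. Compare with whole mounts by confocal to catch gross distortion.

Start monolayers now as a backup, and switch if sections aren't working by week three. They give flat, uncut apical surfaces, though their mesh may differ from that in organoids. The vibratome is only worthwhile if you see freezing damage.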